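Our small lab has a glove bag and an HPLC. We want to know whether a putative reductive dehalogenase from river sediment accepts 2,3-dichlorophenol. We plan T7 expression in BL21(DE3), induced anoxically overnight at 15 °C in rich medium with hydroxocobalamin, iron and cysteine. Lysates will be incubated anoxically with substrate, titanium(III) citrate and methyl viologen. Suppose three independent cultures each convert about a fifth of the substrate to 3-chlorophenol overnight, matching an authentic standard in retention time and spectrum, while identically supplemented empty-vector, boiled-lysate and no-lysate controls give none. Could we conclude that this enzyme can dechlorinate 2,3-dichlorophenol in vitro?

Let's start with the host. Routine T7 expression works best for proteins whose cofactors E. coli can supply, whereas reductive dehalogenases need a corrinoid and iron-sulfur clusters. BL21(DE3) does not make cobalamin from scratch and is a poor host for loading these cofactors. That would make a negative result hard to interpret, but inefficient maturation cannot explain the appearance of product.

Next we ask whether the assay could make that product without the enzyme. Titanium(III) reduces free cobalamin to a state that can dechlorinate some compounds, and we have added hydroxocobalamin to the cultures. However, the identically supplemented empty-vector and no-lysate controls give nothing. Might the expressed protein simply carry extra cobalamin into the lysate? The boiled sample would contain that same, largely heat-stable cofactor, yet it is inactive too. Activity therefore requires both the introduced gene and something heat-labile.

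Could that be a host enzyme? The empty-vector lysate covers the ordinary host background. We would have to suppose that overexpression induces an otherwise silent aryl dechlorinase in E. coli, which is far less plausible than activity from the dehalogenase homologue we put there.

Then we consider the product. Removing the chlorine next to the hydroxyl of 2,3-dichlorophenol gives 3-chlorophenol, a chemically sensible ortho dechlorination. Matching an authentic standard in retention time and spectrum is adequate in this defined reaction. Contamination of the substrate would appear in the controls, and adsorption or evaporation could not create a product peak. About 20% conversion in three independent cultures is also well beyond a marginal trace.

Methyl viologen is an artificial electron donor, so we learn nothing certain about the physiological substrate or activity in sediment, but our claim requires neither. With those results, the risk of misattributing the reaction is small, and we can conclude that the enzyme dechlorinates 2,3-dichlorophenol to 3-chlorophenol in vitro.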